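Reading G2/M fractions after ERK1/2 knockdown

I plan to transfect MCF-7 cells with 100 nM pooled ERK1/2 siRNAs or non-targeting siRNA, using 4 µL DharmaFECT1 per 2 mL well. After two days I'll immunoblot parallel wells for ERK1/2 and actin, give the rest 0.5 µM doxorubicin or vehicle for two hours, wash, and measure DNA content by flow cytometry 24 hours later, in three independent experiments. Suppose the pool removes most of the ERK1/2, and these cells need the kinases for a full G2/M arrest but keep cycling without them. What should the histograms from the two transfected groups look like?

Let's sketch four histograms, with DNA content along the bottom. In both vehicle samples we draw a tall 2N peak, an S-phase bridge and a smaller 4N peak. A smaller 4N peak after damage could mislead us if knockdown simply parked cells in G1, but we are supposing that they keep cycling, and the knockdown vehicle sample lets us see any substantial shift.

Next we ask whether transfection distorts the comparison. Lipid and 100 nM siRNA can stress cells, and that could alter ERK levels or the damage response. However, both groups receive the same lipid and RNA load. To erase the difference, that shared stress would have to stop most cycling or largely abolish the arrest. With 4 µL in 2 mL, an ordinary dose, a modest shift in both groups is much likelier. Sequence-specific off-target effects are not matched, so an independent siRNA would strengthen the attribution, but they give us no particular reason to predict another pattern.

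Now we add doxorubicin. Its damage signal outlasts the two-hour pulse, so control cells moving through S phase collect in G2. Some stay at 2N because MCF-7 has functional p53. With ERK1/2 depleted, more cells pass through G2, divide and return to 2N. Knockdown normally persists through this three-day window, while residual ERK and other checkpoint pathways should preserve some arrest.

So we expect similar vehicle histograms, a pronounced 4N peak with depleted S phase in doxorubicin-treated non-targeting cells, and a smaller 4N peak with a larger 2N peak in doxorubicin-treated knockdown cells. As a rough illustration, G2/M might rise from 15–20% to 45–60% in controls, but only to 25–40% after knockdown. We compare each group's increase over its own vehicle, and expect that increase to be clearly blunted by knockdown.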